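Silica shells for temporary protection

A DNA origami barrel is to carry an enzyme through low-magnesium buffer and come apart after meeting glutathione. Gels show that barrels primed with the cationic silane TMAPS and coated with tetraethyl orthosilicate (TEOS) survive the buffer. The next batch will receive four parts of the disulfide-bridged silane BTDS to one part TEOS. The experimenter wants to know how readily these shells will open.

Shell behavior arises from what deposits, which can differ from what was added. TEOS probably builds an uncleavable network before much bulky BTDS joins, so these shells may never open. Omit TEOS and compensate for slower growth. Prime 50 nM barrels with six TMAPS molecules per nucleobase, add undiluted BTDS at 125 per nucleobase, and rotate for four days. Evidence on blends is thin and laboratories disagree, so check that your barrels survive magnesium removal when untreated and fall apart when first exposed to glutathione.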